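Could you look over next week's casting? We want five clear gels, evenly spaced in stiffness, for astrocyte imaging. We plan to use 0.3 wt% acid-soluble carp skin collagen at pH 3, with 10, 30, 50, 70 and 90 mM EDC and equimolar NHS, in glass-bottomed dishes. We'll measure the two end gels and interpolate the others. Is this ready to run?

You are drawing a straight line through doses you won't measure, with the two reagents in a stock proportion. A proportion that makes a reaction work need not make its product change evenly with dose, and the lowest dose may not yield a usable material at all.

Tilapia collagen at your concentration has both problems. Its stiffness loses linearity at NHS:EDC ratios of 0.5 and 1, for reasons unknown, and even at a well-behaved ratio, 10 mM EDC leaves a thin, unstable gel. For carp this is only a suspicion, but you could end up with an unreliable bottom anchor and three middle gels mislabelled in either direction.

Run a pilot first, borrowing the tilapia conditions. Fix NHS:EDC at 0.1, use 22, 50 and 100 mM EDC, keep salt constant and add no neutralizing buffer. In tilapia, that spans about 150–1,500 Pa. Measure all three after 24 hours at your culture temperature. If the recipe transfers, they should be clear and progressively stiffer, with storage modulus above loss modulus throughout a frequency sweep. Then choose your five doses by interpolating between adjacent carp measurements.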